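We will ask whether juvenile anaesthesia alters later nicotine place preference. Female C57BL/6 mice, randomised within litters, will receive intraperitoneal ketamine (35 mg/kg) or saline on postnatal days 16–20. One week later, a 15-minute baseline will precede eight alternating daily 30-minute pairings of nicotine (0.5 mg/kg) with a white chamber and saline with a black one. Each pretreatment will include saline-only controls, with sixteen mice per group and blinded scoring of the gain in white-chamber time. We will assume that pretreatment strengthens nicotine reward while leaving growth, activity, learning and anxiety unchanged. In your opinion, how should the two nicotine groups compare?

Place conditioning works because a mouse associates a chamber with a drug's effects and later spends more time there. The score therefore reflects memory as well as reward, and a learning deficit could mask stronger reward. Your premise holds learning constant, along with activity and anxiety, so that cannot alter this prediction. Baseline subtraction and the saline-only controls account for initial aversion to white and for habituation.

The ketamine-pretreated nicotine group should therefore gain more white-chamber time than the saline-pretreated nicotine group, while the two control groups should change similarly. The supporting result would be a pretreatment-by-nicotine interaction, with nicotine's advantage over its matched control being larger after ketamine.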